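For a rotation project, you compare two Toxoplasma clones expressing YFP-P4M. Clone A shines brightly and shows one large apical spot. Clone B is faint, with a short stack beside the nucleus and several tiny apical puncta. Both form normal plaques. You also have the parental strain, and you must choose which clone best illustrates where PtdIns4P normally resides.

Choose faint clone B, provided its granule staining matches the probe-free parent.

**1. Why distrust the clearer image?**

Plentiful P4M binds tightly and can produce A's spot, an accumulation of abnormally small vesicles carrying dense granule cargo that passes for Golgi.

**2. Do normal plaques clear either clone?**

No. Parasites with induced clusters still grow normally.

**3. Which comparison decides?**

Stain all three lines for GRA3 and count cargo clusters. An excess over the parent reveals the artefact. If both clones fail, repeat with a weaker binder, GOLPH3.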